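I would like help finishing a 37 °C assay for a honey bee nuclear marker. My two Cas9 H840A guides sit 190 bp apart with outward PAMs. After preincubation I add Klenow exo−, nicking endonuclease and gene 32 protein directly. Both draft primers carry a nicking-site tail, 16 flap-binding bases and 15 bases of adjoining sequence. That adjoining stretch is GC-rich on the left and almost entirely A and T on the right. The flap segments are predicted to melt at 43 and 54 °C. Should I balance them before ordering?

Leave the flap segments alone, as both fall within the workable range. Your effort belongs on the right primer's AT-rich 3′ end.

When the left primer is extended, Klenow appears to stop at the border of the right-hand Cas9. The resulting strand contains no partner for the right primer's flap segment, however stable that segment looks. Everything rests on 15 mostly A–T pairs, further softened by gene 32 protein. One weak side can be enough to prevent exponential amplification.

First, calculate a nearest-neighbor Tm for each adjoining stretch with the tail and flap bases deleted. Second, lengthen each inward until it exceeds 50 °C. The left may pass already, while the right could need more than the typical 15–25 bases. If it becomes unwieldy, move that guide beside sequence with more GC, keeping the spacing at 100–250 bp. Because 50 °C is an empirical guide, order a couple of lengths for the right side.

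Finally, test them at 50 nM each with 8 µM gene 32 protein for your genomic sample. Read out after 90 minutes with an internal probe, and include a control lacking Cas9.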